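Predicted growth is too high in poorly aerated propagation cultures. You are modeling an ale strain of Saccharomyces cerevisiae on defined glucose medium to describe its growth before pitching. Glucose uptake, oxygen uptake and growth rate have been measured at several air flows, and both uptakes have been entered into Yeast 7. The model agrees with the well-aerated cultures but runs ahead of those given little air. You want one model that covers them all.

The likely cause is a loop through r_1117, a mitochondrial aspartate transport reaction with no known literature support. It probably supplies energy without respiration, which would explain why well-aerated cultures look fine. Raising ATP maintenance would leave this network error in place.

1. Keep glucose (r_1714) and oxygen (r_1992) at their measured rates, entered as negative numbers.
2. Set `model.reactions.get_by_id("r_1117").bounds = (0, 0)` for every culture.
3. Maximize growth with and without this change. Plot predicted minus measured growth against the glucose-to-oxygen uptake ratio. The excess at high ratios should shrink, while good predictions barely move.
4. If an excess persists, fix growth at its optimum in the worst culture and minimize the sum of absolute fluxes. Look for internal fluxes far above substrate uptake and for unusually large exchanges.
5. Compare each reaction in a surviving loop with its protein's documented function. Block unsupported ones singly, rerunning all cultures each time.
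6. Adjust maintenance last, checking slope and residuals as well as correlation.

This remedy is untested for fully anaerobic cultures.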